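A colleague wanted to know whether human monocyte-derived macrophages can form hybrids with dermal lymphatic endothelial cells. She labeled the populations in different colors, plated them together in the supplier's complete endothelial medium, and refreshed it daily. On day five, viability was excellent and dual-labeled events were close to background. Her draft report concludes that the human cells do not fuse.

These cultures received fresh serum and growth factors every day. Serum-rich conditions nearly abolish fusion between the corresponding rodent cells, so her conclusion is premature. She should allow overnight attachment in serum, wash three times, and maintain the cells for five days in low-glucose DMEM with 1% BSA, leaving out serum and growth supplements. The effect is unverified for human cells and complete endothelial media, so her original condition should run alongside. She should also monitor survival and confirm hybrids microscopically, since engulfment of starved cells can resemble fusion.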